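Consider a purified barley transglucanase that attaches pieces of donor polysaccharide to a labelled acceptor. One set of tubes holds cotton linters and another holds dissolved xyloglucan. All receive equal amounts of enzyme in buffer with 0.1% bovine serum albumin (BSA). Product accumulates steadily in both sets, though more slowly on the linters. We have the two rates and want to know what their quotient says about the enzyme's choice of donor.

Start with a simple model. For an amount of enzyme E, the soluble rate is sE, where s is activity per unit enzyme. On fibres, some enzyme probably sticks where it reaches few chains, leaving a working fraction f. The cellulose rate is then cfE, where c is activity per unit of working enzyme. Therefore:

Measured ratio = (c/s) × f.

A small, steady f gives linear, reproducible rates, yet makes cellulose look poor. One BSA concentration cannot separate f from c/s. If BSA occupies the sticking sites, however, adding more should raise f and leave s nearly unchanged. The procedure follows from this.

1. Vary f by using 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA. Since protein per unit surface matters, fix the loading at about 20 µl per 20 mg of linters. Expect to need around 3%.

2. Test whether s changes by repeating the series on xyloglucan. Improvement on both donors suggests stabilised enzyme, whereas improvement on linters alone implicates the surface.

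3. Probe sticking independently. At each concentration, incubate enzyme on linters overnight, humid and without acceptor. Elute in buffer for about six hours and assay on xyloglucan. Recovery equals eluted activity divided by the activity of identically processed enzyme never exposed to linters. The model predicts that recovery rises with BSA.

4. Take the quotient at the lowest concentration giving near-maximal cellulose activity, and state that concentration. A quotient that still depends on BSA cannot be read as preference.

5. Account for c, which depends on accessibility, by titrating both untreated linters and linters pretreated with 6 M NaOH and washed. Hold temperature constant, because it also shifts c/s.

A plateau does not prove that f equals one, so the result establishes neither intrinsic specificity nor behaviour in cell walls. The mechanism is unproven and the suggested dose derives from a single enzyme, which is why steps 1 to 3 are needed for each preparation.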